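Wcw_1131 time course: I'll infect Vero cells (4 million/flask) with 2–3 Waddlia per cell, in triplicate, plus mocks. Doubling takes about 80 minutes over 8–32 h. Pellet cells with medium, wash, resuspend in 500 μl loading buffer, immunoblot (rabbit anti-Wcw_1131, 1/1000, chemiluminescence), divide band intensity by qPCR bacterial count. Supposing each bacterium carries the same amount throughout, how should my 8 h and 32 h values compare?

Dividing by bacterial count gives equal values only if band intensity is proportional to protein at both times. The interval from 8 to 32 h contains 18 doublings of 80 minutes, nominally a 260,000-fold increase. Host cells cannot support that from this inoculum, so that rate cannot hold throughout, but even a rough thousandfold increase exceeds the useful linear range of a typical chemiluminescent exposure.

The early sample is the main difficulty. Each flask receives about 10 million bacteria, and by 8 h there has been little replication. Even with complete recovery, loading 10 μl of the 500 μl puts only about 200,000 bacteria in the lane. For an illustrative 50 kDa protein at 100 to 1,000 copies per bacterium, that is roughly 2 to 20 pg, among tens of micrograms of Vero protein. This is around or below the practical limit for an ordinary antiserum, and the host protein prevents loading much more. An abundant target and an excellent antibody could give a band, but neither can be assumed. Meanwhile, qPCR will count those bacteria easily, and dividing an undetectable band by an accurate count recovers nothing.

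Longer exposure creates a second problem, because the 32 h band will probably saturate before the early band becomes measurable. Any background mistaken for signal at 8 h would also be greatly inflated by the small denominator.

The two values are therefore unlikely to match, despite identical amounts per bacterium. Most likely, 8 h will read as zero or unquantifiable and 32 h as clearly positive, falsely suggesting late production. The useful check is to dilute the 32 h lysate into mock lysate until it matches the 8 h bacterial count. If that band also disappears, the early blank says nothing about expression. Quantitative comparison needs similar bacterial numbers per lane within the linear range, which will probably require enriching the early bacteria.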